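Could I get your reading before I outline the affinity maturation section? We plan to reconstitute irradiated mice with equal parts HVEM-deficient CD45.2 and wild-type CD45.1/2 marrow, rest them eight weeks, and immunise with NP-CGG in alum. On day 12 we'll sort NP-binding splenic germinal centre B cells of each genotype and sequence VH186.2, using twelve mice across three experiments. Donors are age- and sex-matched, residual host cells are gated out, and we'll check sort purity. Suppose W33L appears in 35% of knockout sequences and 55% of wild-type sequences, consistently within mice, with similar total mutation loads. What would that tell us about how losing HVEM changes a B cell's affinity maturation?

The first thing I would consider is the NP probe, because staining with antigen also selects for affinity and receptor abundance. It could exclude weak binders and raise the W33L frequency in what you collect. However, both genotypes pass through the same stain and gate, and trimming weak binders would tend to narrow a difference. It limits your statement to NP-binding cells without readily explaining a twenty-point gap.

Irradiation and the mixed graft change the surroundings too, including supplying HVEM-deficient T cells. Both B cell populations share those surroundings, but each is also part of the other's environment, since they compete for antigen and help. Can 55% then be taken as normal? If knockout cells capture extra help, their wild-type neighbours might survive only with higher affinity, which would raise W33L among them.

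Suppose wild-type cells ordinarily reach 55% in a chimera. The knockouts would then have fallen. If they ordinarily reach 35%, the knockouts would be unchanged and their neighbours would have risen. Either could give a consistent paired gap with similar mutation loads, so calling this an intrinsic defect risks attributing the change to the wrong cells.

I would outline only a difference relative to competing wild-type cells, and add parallel chimeras of wild-type littermate CD45.2 marrow with the same CD45.1/2 partner. Compare knockout with littermate cells, and separately compare the CD45.1/2 cells between groups, to learn which population moved.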